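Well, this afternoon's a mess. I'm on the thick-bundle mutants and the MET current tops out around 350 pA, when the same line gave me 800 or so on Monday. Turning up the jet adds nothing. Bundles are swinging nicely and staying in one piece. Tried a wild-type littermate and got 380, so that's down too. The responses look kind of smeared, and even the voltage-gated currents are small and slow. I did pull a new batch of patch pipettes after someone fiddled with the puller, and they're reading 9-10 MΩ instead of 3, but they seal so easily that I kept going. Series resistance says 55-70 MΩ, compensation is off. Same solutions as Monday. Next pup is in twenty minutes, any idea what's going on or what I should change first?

Change the patch pipettes first. Your 55 to 70 MΩ series resistance is almost certainly the main problem. At 60 MΩ, each 500 pA costs you 30 mV of clamp, and with a 7 pF cell you're filtering at about 400 Hz. That fits small, slow MET and voltage-gated currents in both genotypes.

Use the twenty minutes to restore Monday's puller program, or lower the final heat in small steps until pipettes read about 3 MΩ in your usual solutions. Run a ramp test if your puller has one and the filament may have been touched. If it won't cooperate, borrow pipettes or another puller.

On the next cell, aim for series resistance around 10 MΩ or less, reject anything above about 15, and compensate 70 to 80%. Compensation won't rescue 60 MΩ. If access stays high with good pipettes, give brief extra suction to finish the break-in, and move on if it keeps resealing. Should MET currents remain small despite good access and normal voltage-gated currents, suspect tip-link damage and try another region or the other cochlea.

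Leave this afternoon's cells out of the amplitude and kinetics analysis, since errors that large can't be reliably corrected afterwards.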